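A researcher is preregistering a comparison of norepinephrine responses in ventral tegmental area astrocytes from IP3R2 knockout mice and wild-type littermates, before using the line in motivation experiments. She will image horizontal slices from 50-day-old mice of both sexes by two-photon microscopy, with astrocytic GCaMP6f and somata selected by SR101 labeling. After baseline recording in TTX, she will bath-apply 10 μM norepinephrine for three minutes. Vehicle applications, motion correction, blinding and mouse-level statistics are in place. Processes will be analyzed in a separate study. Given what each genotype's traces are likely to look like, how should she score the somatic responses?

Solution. Start with the expected traces. Norepinephrine activates astrocytic alpha-1 receptors, generating IP3 and releasing stored calcium. Wild-type somata should show a large, fairly synchronous rise that decays into a plateau or oscillations during the three minutes, though results differ between labs, and an obvious wild-type response is not always seen in the VTA. Knockout somata should lose most of it, but other IP3 receptor subtypes and calcium entry could leave a small, slow or delayed elevation. Any remainder matters if the line is to represent absent astrocyte signaling in behavioral experiments.

Next consider what event counting would do to those shapes. A sustained wild-type response might count as one event, while a few tiny knockout flickers count as several. A slow rise could miss the detection cutoff entirely or be absorbed by a rolling baseline. Frequency could thus shrink or reverse the difference, while scoring responders could turn a reduced response into an apparently absent one. Measuring amplitude only in detected events would compare typical wild-type cells with exceptional knockout cells.

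Peak fluorescence avoids that selection, but the maximum of a nearly flat trace is largely noise, and GCaMP6f may approach its ceiling in wild-type cells. Averaging over a fixed period lets noise cancel and captures both brief and prolonged responses. The indicator remains nonlinear, so the result describes fluorescence rather than a fold change in calcium, which is adequate here.

Two other concerns are already contained. SR101 selection is independent of activity, so silent knockout cells stay in the sample. Bleaching and slow drift could resemble a small response, but the vehicle applications estimate both.

She should preregister mean ΔF/F over a fixed five-minute window from drug arrival, using a fixed pre-drug baseline and retaining negative values. Every SR101-selected soma expressing the indicator contributes, with no event or responder criterion. She should subtract the matching vehicle score and average within each mouse. A large reduction in knockouts is very likely. Whether a residual response survives is much less certain, and this score allows either outcome to appear.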